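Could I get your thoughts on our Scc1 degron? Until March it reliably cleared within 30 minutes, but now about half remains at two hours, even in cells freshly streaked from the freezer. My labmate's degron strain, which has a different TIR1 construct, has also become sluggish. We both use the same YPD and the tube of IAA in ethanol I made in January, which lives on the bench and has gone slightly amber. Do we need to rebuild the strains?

No, your IAA has almost certainly gone off. It degrades in solution with light and warmth, and the amber colour and two different strains slowing together both fit.

- Make a fresh 500 mM stock in ethanol or DMSO (88 mg/ml), buying new powder if yours is discoloured. Store single-use aliquots in the dark at −20 °C.
- Split a log-phase Scc1 culture between old stock, new stock and solvent at your usual dose, and blot at 0, 30 and 60 minutes. I'd expect the new stock to restore clearance by 30 minutes.
- If it's still slow, try another lab's working auxin and a different batch of YPD, checking the pH, since higher pH reduces uptake.

Remake any plates poured with the old stock, and recheck experiments since March for incomplete depletion.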